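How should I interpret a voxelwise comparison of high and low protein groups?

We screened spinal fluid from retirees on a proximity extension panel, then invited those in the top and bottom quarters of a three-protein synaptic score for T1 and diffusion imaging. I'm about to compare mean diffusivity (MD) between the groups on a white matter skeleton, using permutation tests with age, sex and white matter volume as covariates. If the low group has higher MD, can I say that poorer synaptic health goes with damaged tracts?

Both a spinal fluid concentration and a white matter MD value can depend on the size of the ventricles. Extra fluid may dilute the protein, whatever platform reads it, while fluid sharing a voxel with tissue pushes MD upward. By recruiting the lowest scorers, you may have recruited the people with the largest ventricles. Restricting analysis to a high-anisotropy skeleton does not guarantee pure tissue, and white matter volume is no substitute for measuring the ventricles.

You can check this with the scans you have.

First, extract total ventricular and intracranial volumes from the T1 images. Across both groups together, fit ventricular volume ~ intracranial volume and convert the residuals to z-scores, V. See whether V differs between groups and how it relates to each protein and to MD.

Next, run your design twice on the same people, once as planned and once with a column for V. Don't just compare which voxels remain significant, because a correlated covariate can erase clusters simply by widening the uncertainty. In anatomically defined tracts, report the group coefficient and confidence interval from each run, together with the proportional reduction, 1 − (second coefficient / first coefficient).

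Then take the score apart. Repeat the paired models with each of the three proteins in place of group, tract by tract. A composite can hide one marker that follows ventricular size and another that does not. Also rerun everything without any cognitively impaired participants.

If the difference stays about the same, report it as independent of ventricular size. If it drops considerably, the honest conclusion is that you cannot distinguish it from ventricular enlargement, which may itself reflect real tissue loss.

This concern rests on limited observational evidence, and neither mechanism is proven. Normalizing to a reference protein on your panel would probe dilution, and free-water modeling would probe contamination if you acquired multiple shells.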